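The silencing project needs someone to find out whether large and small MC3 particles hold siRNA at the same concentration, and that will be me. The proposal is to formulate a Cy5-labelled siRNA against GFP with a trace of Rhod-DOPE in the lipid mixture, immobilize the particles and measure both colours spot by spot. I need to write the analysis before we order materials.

What will I actually be dividing by? It is tempting to call rhodamine area and raise it to the power 3/2 to get volume. Yet in MC3 particles carrying mRNA, premixed Rhod-DOPE already scales with volume, and cargo over rhodamine is nearly the same at every size. If ours behave likewise, that conversion would make a particle of twice the radius seem only about a third as concentrated.

With siRNA, volume scaling is only my starting assumption. I will provisionally use Cy5/rhodamine for concentration and the cube root of rhodamine for relative radius.

Checking dye against cargo assumes uniform loading, which is our very question, so I need independent radii. I will measure scattering from tethered particles across 0–30% w/v iodixanol, normalize to silica beads of 75 nm radius and fit a Rayleigh–Gans–Debye model. Log corrected rhodamine against log radius should give a slope near 3 for volume, or 2 for area.

For an area label, I would first try 0.35 mol% Atto-488-DMPE-PEG replacing an equal amount of PEG-lipid. I will write the script for volume and let the scattering series fix the final exponent.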